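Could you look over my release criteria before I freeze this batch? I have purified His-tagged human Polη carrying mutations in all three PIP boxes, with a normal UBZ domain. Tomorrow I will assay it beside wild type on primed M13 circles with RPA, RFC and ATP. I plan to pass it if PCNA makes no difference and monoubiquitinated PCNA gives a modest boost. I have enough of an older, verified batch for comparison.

Change those criteria, because a good batch would fail both. Expect less extension with either clamp than with none. Loading seems to hinder access to the primer end, and the UBZ cannot stimulate without at least one PIP box.

First check that your no-PCNA lane matches the verified batch. Then divide the fraction of primers extended past a chosen length in each clamp lane by the no-PCNA fraction. Release the batch if both ratios are below one while wild type is stimulated. The evidence is only qualitative, so take cutoffs from replicates of your verified batch.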